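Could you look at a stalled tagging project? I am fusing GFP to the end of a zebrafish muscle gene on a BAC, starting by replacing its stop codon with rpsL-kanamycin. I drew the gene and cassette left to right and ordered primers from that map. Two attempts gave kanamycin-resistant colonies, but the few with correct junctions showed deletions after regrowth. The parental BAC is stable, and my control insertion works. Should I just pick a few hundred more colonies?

Flip the cassette before repeating that design. Its direction can affect whether the intermediate propagates in E. coli, despite its separate promoter and eventual removal. More picking will not help if every correct clone is unstable. Reversal solves this problem at human transthyretin, but that is one locus with no known mechanism, so treat this as a test.

1. Keep your homology arms and exchange the cassette-binding segments. Reading the cassette from promoter to kanamycin end, the forward primer becomes the upstream arm plus the reverse complement of its last 24 bases. The reverse primer becomes the reverse complement of the downstream arm plus its first 24 bases.
2. Screen both junctions with the cassette screening primers swapped, then check pulsed-field digests.
3. Retransform a fresh streptomycin-resistant host, selecting for backbone and cassette. Require the correct digest and streptomycin sensitivity after regrowth.
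4. Restore recombineering functions and exchange under streptomycin selection, keeping GFP in frame and in the gene's direction. Retransform, digest, and sequence the insert and junctions.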